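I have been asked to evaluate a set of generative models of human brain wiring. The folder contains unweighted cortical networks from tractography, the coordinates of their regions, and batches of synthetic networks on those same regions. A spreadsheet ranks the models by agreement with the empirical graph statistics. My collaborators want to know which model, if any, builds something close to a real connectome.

What would I mean by close? If matching distributions were enough, I could keep the customary ranking by max(KS), the widest separation between cumulative curves for degree, clustering, betweenness or edge length. But we care about anatomy.

My instinct says that wrong long edges should wreck that score, since they are the shortcuts between hubs. In fact, with length preserved, wrong short edges hurt it more, probably because so many triangles depend on them. Wrong long edges are the bigger threat to hub locations. So the spreadsheet mostly tells me about local structure, and I need my own measure of the rest.

That makes my priority clear. With E as the empirical edge set and G as the generated set, I will compute recovery, |E ∩ G|/|E|, and the false fraction, 1 − |E ∩ G|/|G|. I will do so under 30 mm, between 30 and 90 mm, and over 90 mm. Spearman correlation of nodal degrees will show whether the right regions are hubs.

How much damage does a given score represent here? The rewiring evidence is too sparse for me to borrow a scale. I will replace real edges one by one with absent edges of similar length, touching each once, in increasing, decreasing and random length order. About 30 runs per order will give average curves for the four components and degree correlation.

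Could an uninformative model do as well? I will fit one with only distance and another with similarity between spatially smoothed noise maps.

How good is good enough? I will require the range seen between real individuals on both max(KS) and degree correlation, holding atlas and density fixed.

Can a failing rule be rescued? I will bin node pairs every 10 mm and see whether its likeliest edges beat each bin's connection density. If it is guessing at long range, my recommendation will be to replace it rather than sort its samples again.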